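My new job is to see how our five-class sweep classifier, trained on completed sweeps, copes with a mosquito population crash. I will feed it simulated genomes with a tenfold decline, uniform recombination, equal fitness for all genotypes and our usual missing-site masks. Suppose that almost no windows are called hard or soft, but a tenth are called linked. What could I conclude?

At first this looks like a narrow detector giving an unfamiliar form the wrong name. Plant biochemists meet something similar when cells attach sugars to a compound and the assay for the original no longer sees it. In a sweep scan, centered partial hard sweeps can hide under linked labels, rather than soft ones, probably by resembling the flanks of completed sweeps. The evidence across labs is uneven, so wherever selection is ongoing, one should check whether partial classes and their linked counterparts bring them out.

Yet there must be a sweep to hide. With all genotypes equally fit, my genomes contain none at any stage. Every linked call would be a false positive. I would score the output as usual, and report that under this crash the classifier rarely invents a central sweep but mislabels about a tenth of neutral windows as linked.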